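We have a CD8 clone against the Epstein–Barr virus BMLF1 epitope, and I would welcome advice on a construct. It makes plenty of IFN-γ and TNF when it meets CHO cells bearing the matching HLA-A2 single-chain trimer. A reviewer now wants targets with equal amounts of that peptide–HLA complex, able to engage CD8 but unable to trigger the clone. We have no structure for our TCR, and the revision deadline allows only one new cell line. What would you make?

Make the BMLF1 trimer with valine 152 of the mature heavy chain changed to glutamate. V152E can eliminate activation through unrelated TCRs without sacrificing surface display or CD8 function.

The literature may steer you towards K66A, but hotspots travel poorly between peptides, and partial damage often leaves enough ligand to trigger a T cell. K66A may also depress expression, even with the peptide covalently attached. Avoid D227K/T228A too, since it removes the CD8 binding your reviewer wants.

First, transfect V152E transiently and coculture for about three hours. Proceed only if CD107a, IFN-γ and TNF are all as low as with untransfected CHO cells. This check matters because support for the mutation comes from only a couple of specificities.

Next, sort stable clones with high HLA-A2 staining equal to wild type, and confirm that they remain silent. Then demonstrate CD8 function transiently: a nonstimulatory V152E trimer should enhance responses to a small amount of coexpressed wild-type agonist.

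In your reply, describe the outcome as loss of activation, because these assays do not measure TCR binding.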